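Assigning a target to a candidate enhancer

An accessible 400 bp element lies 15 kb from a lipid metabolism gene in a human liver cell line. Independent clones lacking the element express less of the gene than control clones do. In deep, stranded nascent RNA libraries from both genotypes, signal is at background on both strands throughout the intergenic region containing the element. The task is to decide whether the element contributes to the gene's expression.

A deletion can change a nearby gene by removing the place where another transcript ends. If that transcript's promoter survives, the RNA may extend into the gene, adding reads on the same strand or possibly reducing expression from the opposite one. A count table cannot distinguish this from lost regulation.

Here, however, no detectable transcript enters the element in controls, and none crosses the region in the edited cells. The libraries are deep and cover both strands, so that explanation can be set aside and the ordinary analysis can proceed.

Count reads over the gene, normalize for library size, and test deletion clones against controls that went through the same editing and cloning procedure. Treat each independent clone as one biological replicate, because repeated libraries from a single clone do not capture variation between clones. Report the fold change with its confidence interval. A consistent decrease supports the conclusion that the deleted DNA promotes expression of this gene in these cells, as expected of an enhancer.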